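Anyone screening antibacterials might suppose that a compound which fails at a high dose must fail at lower ones. Some plant flavonols, however, stop staphylococci only within a narrow band, with growth returning above it, perhaps because the molecules aggregate.

Toxicity testing has its counterpart. An ethanolic plant extract can appear gentle on intestinal cells at the top dose and make them leaky when diluted, possibly because harmful components drop out of concentrated mixtures. With both sparingly soluble materials, the strongest dose conceals activity.

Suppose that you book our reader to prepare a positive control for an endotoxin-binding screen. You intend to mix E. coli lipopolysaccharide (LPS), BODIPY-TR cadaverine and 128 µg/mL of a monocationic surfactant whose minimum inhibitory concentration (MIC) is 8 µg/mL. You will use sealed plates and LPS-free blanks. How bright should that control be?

It relies on an excess of a clustering substance, and excess can depress a response. Your surfactant stands where the flavonol and extract did, so the control may be unexpectedly dim, making a sound screen look insensitive. Unlike a precipitate, the culprit may leave the wells clear.

Such surfactants can give a marked signal at a quarter of the MIC and a declining one from about twice it, probably because surfactant–LPS micelles quench released probe. Your blanks would miss this.

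We recommend a twofold pilot from 1 to 32 µg/mL with LPS. Choose your control from the rising section, probably among 1, 2, 4 and 8 µg/mL, and define full response with 60 µg/mL colistin.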